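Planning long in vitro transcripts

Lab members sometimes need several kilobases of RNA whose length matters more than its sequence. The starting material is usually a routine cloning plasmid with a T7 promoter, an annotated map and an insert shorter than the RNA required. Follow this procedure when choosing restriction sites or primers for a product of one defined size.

1. Measure downstream from the transcription start to the near edge of the replication origin, and treat that as your limit. A pUC-type origin can terminate around half of T7 transcripts even when software finds no terminator.
2. Place your cut or reverse primer within that limit. Thorough digestion and PCR cannot remove a stop that remains in the transcribed sequence.
3. Obtain any extra length by enlarging the insert or amplifying origin-free DNA with a promoter-bearing primer. This is the key decision, because borrowing more backbone brings the origin back in.
4. Confirm there is exactly one T7 promoter, since a second adds another product.
5. Inspect a small, DNase-treated reaction on a denaturing gel. New DNA can contain stops, and other origins, orientations and conditions need their own tests.
6. If two bands appear, divide each intensity by its length, because stain reports mass. With S for short and F for full length, the terminated fraction is S/(S + F).
7. If you cannot redesign, gel-purify the full-length RNA, scaling up to cover termination and recovery losses.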